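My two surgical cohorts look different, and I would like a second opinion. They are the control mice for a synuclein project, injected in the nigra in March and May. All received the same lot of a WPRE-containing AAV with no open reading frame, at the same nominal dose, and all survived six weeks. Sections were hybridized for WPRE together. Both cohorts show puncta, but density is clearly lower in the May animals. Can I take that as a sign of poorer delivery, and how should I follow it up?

Every mouse in this comparison received the same construct. Density misleads when a non-coding vector is compared with a coding one, because the former tends to give weak puncta while the latter fills cells, even at equal delivery. Your cohorts make the same RNA and had the same time to express it. Density is therefore a reasonable delivery check, and the lower May signal deserves the ordinary follow-up.

1. Check tissue quality with a housekeeping probe on adjacent sections. The cohorts were stained together but fixed and stored separately, so rule out poorer RNA preservation first.
2. Image equivalent nigral levels with identical settings, using uninjected tissue to define background. Have someone code the slides so that you do not know the surgery month.
3. Measure mean density within the anatomical boundary of the nigra, subtract background, and average the sections to obtain one value per mouse.
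4. Plot those values by cohort and report the May-to-March ratio of means with a confidence interval. Treat it as a relative indicator, since staining need not scale linearly with dose.
5. Examine tracks and labeled territory. A few low animals with displaced labeling suggest targeting errors or reflux. A uniform drop with good placement suggests a shared cause, such as dilution, aliquot handling or pump calibration.
6. Review the May records for those causes. If working aliquots remain from both dates, titer them side by side by droplet digital PCR, and verify the volume your injector dispenses.
7. Apply your established acceptance criteria for this vector to both cohorts before looking at neuron counts, and document any exclusions.

If the housekeeping signal is comparable and the WPRE difference remains, poorer delivery in May is the sensible reading. Report it, account for surgical cohort in the analysis, and fix the cause before the next session.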